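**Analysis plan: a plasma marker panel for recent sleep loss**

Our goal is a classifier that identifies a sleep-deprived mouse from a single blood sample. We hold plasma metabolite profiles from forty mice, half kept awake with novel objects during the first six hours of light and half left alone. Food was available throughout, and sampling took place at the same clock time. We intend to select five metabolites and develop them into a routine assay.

Each profile arises from an animal's recent feeding and energy use as well as its sleep, so our classifier could learn nutritional state. Deprived mice may lose about 5% of their weight, although laboratories differ. Before selecting metabolites, we will therefore pilot our protocol, recording intake and weight against time-matched baselines.

Should weight decline, pair-feeding cannot settle the matter. We will add fasted sleepers with matching loss and require markers to separate deprived mice from both controls. Should intake climb, we will resample with intake matched, still checking for a deficit that extra eating could conceal.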